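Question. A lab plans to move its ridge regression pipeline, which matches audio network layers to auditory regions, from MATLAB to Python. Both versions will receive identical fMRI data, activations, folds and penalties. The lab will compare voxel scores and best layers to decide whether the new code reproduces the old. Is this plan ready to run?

Model answer. Yes. It does seek agreement within one method, which can hide dependence on that method. A plankton species' inferred feeding mode, for instance, can withstand resampling of RNA reads yet change with the reference database. Likewise, reproducible best layers can move when representational similarity analysis replaces regression.

That misleads only when stability is taken as evidence of which layer really corresponds to a region. This lab asks whether two programs perform the same calculation. Another metric might well prefer other layers, but could not change that answer. Run both versions as planned, confirm that scores match within numerical tolerance and that the selected layers coincide, and then adopt the new code.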